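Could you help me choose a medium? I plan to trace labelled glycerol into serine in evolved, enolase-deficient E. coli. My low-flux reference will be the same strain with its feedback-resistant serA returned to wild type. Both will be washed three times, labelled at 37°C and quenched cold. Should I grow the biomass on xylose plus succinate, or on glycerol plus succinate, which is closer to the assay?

People usually fret about unlabelled medium diluting the tracer, but your washes deal with that.

I'm more interested in the generations your reference would spend beside a food that it is one mutation away from using well. Under those conditions a rare variant can become a large share of a culture, and washing keeps it with the rest. Cell biologists meet a similar problem when a control line lacking a surface sugar is overrun by cells, of unknown origin, that make it. Control and parent then look alike.

Your intruders would be new feedback-resistant serA mutants. They would raise the reference's labelling, and you would underestimate the allele's contribution.

Choose xylose, because glycerol plus succinate probably lets suppressors build up before the experiment begins. Grow both strains in M9 with 40 mM succinate and, as a first guess, 5 to 10 mM xylose, starting each replicate from its own verified colony. When you harvest, also put washed cells into 20 mM glycerol at OD600 0.01. The parent should grow and the reference should stay flat for five days. If a reference grows, sequence its entire serA before trusting its labelling.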